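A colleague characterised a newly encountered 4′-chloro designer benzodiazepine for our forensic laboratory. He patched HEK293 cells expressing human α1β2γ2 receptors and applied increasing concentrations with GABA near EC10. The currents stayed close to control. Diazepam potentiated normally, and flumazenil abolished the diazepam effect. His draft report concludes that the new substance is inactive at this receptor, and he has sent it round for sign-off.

Signing now could declare a substance inactive when it has two opposing actions. Classical-site potentiation may be hiding inhibition elsewhere, particularly with a 4′ halogen, and only diazepam was challenged with the antagonist. He should repeat the whole 1–3000 nM curve in 3 µM flumazenil, in at least four independent experiments with time-matched rundown controls. If current drops concentration-dependently below the GABA-plus-flumazenil baseline, and the plateau's confidence interval excludes that baseline, he should report inhibition unmasked by flumazenil with no net modulation alone. Effects in people would remain unknown.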